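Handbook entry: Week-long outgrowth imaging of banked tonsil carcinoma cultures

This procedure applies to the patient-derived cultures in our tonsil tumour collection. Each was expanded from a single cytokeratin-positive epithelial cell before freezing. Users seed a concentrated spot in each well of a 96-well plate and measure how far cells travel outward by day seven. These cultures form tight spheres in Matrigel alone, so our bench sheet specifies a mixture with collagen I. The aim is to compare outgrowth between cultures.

Use the collagen mixture as specified. Gel destruction at around five days is a concern for fresh isolates that retain their fibroblasts, because those cells contract collagen. Our banked cultures each descend from one epithelial cell and carry no fibroblasts, so that reason for omitting collagen does not apply.

1. Prepare 3 mg/mL Matrigel with 1 mg/mL neutralised collagen I on ice. The cold prevents early setting, and the collagen provides fibres for migration.
2. Coat each well with 30 µL and let it set at 37°C. This base keeps cells off the plastic.
3. Add 10 µL more and inject 5,000 cells in 5 µL before it gels. A compact spot gives a clear origin for measurements.
4. Feed all cultures with the same standard growth medium, so that differences in feeding do not confound the comparison.
5. Image on day zero and daily thereafter. Subtract each spot's starting radius from the distance reached by its invading front, because initial sizes vary.
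6. Average replicate wells and repeat on another passage to confirm that differences are reproducible.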